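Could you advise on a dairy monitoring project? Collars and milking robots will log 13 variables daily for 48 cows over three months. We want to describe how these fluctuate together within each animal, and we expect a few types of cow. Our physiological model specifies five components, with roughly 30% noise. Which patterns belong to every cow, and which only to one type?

Each cow supplies her own days-by-variables table, so you have 48 groups that may share only part of their structure. Fitting each type separately can hide that: identical components miss .95 congruence about half the time, even when rotated for maximal agreement.

Use common and cluster-specific simultaneous component analysis. Standardize within cows and choose the number of types by a scree test with nothing shared. Then force common loadings to be equal throughout, letting specific loadings vary by type. Alternate least-squares updates of scores (uncorrelated, unit variance per cow), loadings and membership. Keep the best of 25 random partitions plus the all-specific partition.

Most importantly, hold the total at five and plot explained variance for zero through five specific components. On simulated data, expect the right shared count nearly nine times in ten with a known total, versus half with a scree-chosen one. Similar components can pass as shared. Consecutive days are correlated, so check recovery on simulated series like yours.

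Stop freeing components where the curve flattens, and describe the remainder as herd-wide.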